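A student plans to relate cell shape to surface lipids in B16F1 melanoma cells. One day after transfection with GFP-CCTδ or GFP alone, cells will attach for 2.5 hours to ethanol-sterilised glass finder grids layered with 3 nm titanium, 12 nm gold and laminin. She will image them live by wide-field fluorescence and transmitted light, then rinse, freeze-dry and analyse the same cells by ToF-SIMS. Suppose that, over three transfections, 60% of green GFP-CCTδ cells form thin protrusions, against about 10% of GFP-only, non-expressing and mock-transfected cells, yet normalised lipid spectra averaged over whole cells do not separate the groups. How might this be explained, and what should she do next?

Let's be one of these cells. We make GFP-CCTδ for a day, are detached, and land on laminin. The titanium is buried, the gold is benign and the ethanol has gone, so 2.5 hours is enough for us to spread. Our control neighbours share this surface, and GFP-only cells share our fluorescence exposure, so neither readily explains 60% against 10%. We can build thin protrusions by rearranging our cytoskeleton and pushing out membrane we already have, without changing our overall lipid composition.

Next we wait, get rinsed and are frozen. Cooling or a long delay could make us retract, while a water rinse could swell or burst us within a short time. Fine protrusions are vulnerable here, and drying can blur local lipid organisation. However, erasing a cell-wide difference would take extensive damage or lipid loss. A brief isotonic rinse and rapid freezing are unlikely to do that, because our fatty acid composition changes much more slowly than our shape.

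Finally the beam arrives, and our signal is averaged. If protrusions supply roughly 5% of it, even a twofold local enrichment moves the average by only about 5%, easily lost in variation between cells. If the lipid merely moved there from elsewhere on our surface, the average might not move at all. Including the 40% of expressing cells without protrusions dilutes any shape-related difference further.

The likeliest reading is that GFP-CCTδ really changes shape, probably through the cytoskeleton, without a large change in overall detectable lipids. Local differences remain open. She should first overlay the live and ion images to confirm that protrusions survived, then compare protrusions, ordinary cell edges and cell bodies in the existing data, pooling pixels and using nearby laminin as background. If the protrusions are intact, give adequate counts and still match ordinary edges, she should turn to actin and microtubule imaging and perturbation.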